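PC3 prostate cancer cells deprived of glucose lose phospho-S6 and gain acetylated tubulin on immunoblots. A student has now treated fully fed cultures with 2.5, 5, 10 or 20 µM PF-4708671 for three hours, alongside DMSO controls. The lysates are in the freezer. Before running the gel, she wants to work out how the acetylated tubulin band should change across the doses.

Start from what produces each band. Phospho-S6 reflects what S6K1 does, while phospho-Thr389 reflects what has been done to S6K1.

Starvation suppresses mTORC1, so Thr389 loses its phosphate and catalysis stops. PF-4708671 stops catalysis directly, and Thr389 phosphorylation rises. The same faint phospho-S6 band therefore conceals opposite states of the protein, and starvation cannot predict the drug lanes.

Now suppose that dephosphorylated, cytoplasmic S6K1 supports acetylation. That pool equals total S6K1 multiplied by the fraction in this state. Starvation raises the fraction, knockdown cuts the total, and the drug cuts the fraction. It follows that the drug should resemble knockdown, with acetylation falling as the dose rises.

To test this, blot phospho-Thr389, phospho-S6 and acetylated tubulin, each with its total protein, and calculate:

Fold change = (acetylated/total α-tubulin with drug) ÷ (acetylated/total α-tubulin with DMSO).

Expect values below one, with less phospho-S6 and more phospho-Thr389. The argument gives no magnitude, and its premise remains a model resting on limited evidence. Check it by measuring nuclear and cytoplasmic S6K1 and by treating S6K1-deficient cells.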